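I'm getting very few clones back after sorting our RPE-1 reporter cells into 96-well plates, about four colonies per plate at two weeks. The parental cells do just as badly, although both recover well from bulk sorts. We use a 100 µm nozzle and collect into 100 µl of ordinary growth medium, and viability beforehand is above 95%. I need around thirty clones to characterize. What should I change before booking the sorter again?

Change the collection medium first. Good bulk recovery and equally poor parental cloning suggest the cells struggle alone, or aren't landing in the wells.

Use 150 to 200 µl per well of equal parts fresh and conditioned DMEM/F12, with FBS brought to 20%. Collect conditioned medium after 24 hours on subconfluent RPE-1 cells and pass it through a 0.22 µm filter. Leave out selection drugs, sort actively growing cells, and return each plate to the incubator promptly, since the medium turns alkaline in air. Fill the outer wells with PBS, leave the plates for a week, then change half the medium and score at two to three weeks.

Before booking, plate by limiting dilution at one cell per well in both old and new media. About 63% of wells should receive cells. If only the new medium works, you have your fix. If both work, suspect the sorter, and have the operator check drop delay and alignment at all four plate corners, then use single-cell mode at a low event rate.

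I'd sort eight plates, which gives about 48 clones from the inner wells even at 10% recovery. Collect a bulk tube too, and seed 100 to 200 cells per 15 cm dish, so you can pick colonies with cloning rings if the plates disappoint.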